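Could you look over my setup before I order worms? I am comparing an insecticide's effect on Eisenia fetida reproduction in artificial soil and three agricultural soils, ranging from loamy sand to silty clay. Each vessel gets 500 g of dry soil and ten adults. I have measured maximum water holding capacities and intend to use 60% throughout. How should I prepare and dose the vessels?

Change the watering first. Although 60% suits artificial soil, your finest soil could be under tens of times more suction, enough to suppress breeding without insecticide. Aim for a shared matric potential.

Measure dry bulk density and water retention on triplicates packed like your vessels, from saturation to at least pF 2.5. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), where θ is volumetric water content, h is suction, θr and θs are residual and saturated contents, and α and n describe shape.

Your target is the suction of the artificial soil at 55% of capacity, approximately pF 1.6 (−40 hPa). Using θ at that target, each vessel needs 500 × θ/bulk density millilitres in total, with density in g/cm³. Subtract existing moisture and dosing liquid. Expect roughly 65–80% of capacity in the agricultural soils, and document the departure.

Blend the insecticide into barely moist soil, then top up vessels individually. Check worm-free spares after two days, and hold water content within 10% of target. This setting is workable but not a demonstrated optimum, so compare juvenile counts among your controls.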